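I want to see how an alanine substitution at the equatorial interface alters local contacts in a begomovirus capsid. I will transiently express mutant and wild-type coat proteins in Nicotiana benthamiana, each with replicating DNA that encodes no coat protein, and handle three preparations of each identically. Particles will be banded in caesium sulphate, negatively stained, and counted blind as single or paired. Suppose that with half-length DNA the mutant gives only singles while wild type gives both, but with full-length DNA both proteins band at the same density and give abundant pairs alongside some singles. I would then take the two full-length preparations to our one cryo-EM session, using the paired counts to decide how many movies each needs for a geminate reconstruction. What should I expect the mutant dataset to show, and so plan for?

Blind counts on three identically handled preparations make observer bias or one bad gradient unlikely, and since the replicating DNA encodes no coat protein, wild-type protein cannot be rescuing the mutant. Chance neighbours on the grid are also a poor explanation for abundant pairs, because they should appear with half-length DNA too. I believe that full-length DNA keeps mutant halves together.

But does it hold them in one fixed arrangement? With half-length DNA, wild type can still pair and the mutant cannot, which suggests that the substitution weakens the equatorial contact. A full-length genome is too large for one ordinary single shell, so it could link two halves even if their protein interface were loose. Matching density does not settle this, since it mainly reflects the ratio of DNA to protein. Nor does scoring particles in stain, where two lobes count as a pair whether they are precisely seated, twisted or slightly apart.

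The two lobes need not even share an interface. Experiments with transiently expressed coat proteins have found that full-length DNA also yields doubles, two distinct isometric shells probably tethered by the DNA. Even wild type makes some, and an interface mutant can make them abundantly with no detectable geminates. The evidence covers few substitutions, but since mine gives only singles with half-length DNA, I expect mostly doubles and singles, with few or no true geminates. Extra movies could not recover contacts that never formed.

Before the session, I will rescore the stained images blind, setting the criteria on wild type. A geminate has a straight dividing line across its full width, whereas a double shows two rounded outlines without that line. Where junctions are unclear, I will compare two-dimensional class averages with a known geminate structure.

Only true geminate counts will set the movie numbers for either sample. Unless the mutant shows a usable number, I will devote the session to wild type and report that the substitution permits shell formation but disrupts the geminate junction.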